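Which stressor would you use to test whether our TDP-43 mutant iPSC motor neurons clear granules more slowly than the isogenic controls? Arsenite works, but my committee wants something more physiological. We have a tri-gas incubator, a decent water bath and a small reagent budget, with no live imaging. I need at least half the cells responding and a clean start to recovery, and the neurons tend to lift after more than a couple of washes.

I'd use heat shock. It needs no washes or new reagents, and recovery starts as soon as the cultures return to 37°C. It is still a strong stress, but protein misfolding is easy to defend in a TDP-43 model. Hypoxia is less likely to get half your neurons responding, and reoxygenation adds a second stress during recovery.

Pilot 42, 43 and 44°C for 30 and 60 minutes in both genotypes, since motor neurons can be fairly resistant. Add 10 to 20 mM HEPES beforehand, seal the dishes and rest their bases in the water, with a thermometer in a dummy dish. Take the mildest condition that gives over 50% positive cells, with intact neurites the next day.

For recovery, move the dishes to 37°C water for five minutes, then unseal them and return them to the incubator. Fix at 0, 15, 30, 60, 120 and 240 minutes, using a separate dish for each time point, plus unstressed controls. Add an equal volume of 8% PFA directly to the medium for 15 minutes, so the neurons are fixed before any washing.

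Stain for G3BP1, TDP-43 and a neuronal marker, and score G3BP1 granules blind across at least three differentiations. Normalise to each line's time zero so that stronger induction doesn't look like slower clearance. Count neurons per field too, because losing stressed cells can mimic recovery.

If heat can't reach 50% without damage, try 0.4 M sorbitol for one to two hours. It is cheap and recruits TDP-43 well, although it needs a medium exchange and is harder to call physiological. Either way, keep an arsenite dish as your positive control.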